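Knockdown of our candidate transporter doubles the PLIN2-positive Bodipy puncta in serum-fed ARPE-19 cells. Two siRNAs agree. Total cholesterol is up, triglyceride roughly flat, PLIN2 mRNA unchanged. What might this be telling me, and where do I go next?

My best bet is that the extra droplets store cholesteryl ester, because cholesterol is up while triglyceride is flat. Reduced efflux or increased uptake could supply it. Unchanged PLIN2 mRNA fits, since droplets stabilise the protein.

1. Measure free and esterified cholesterol separately. Then add an ACAT inhibitor, such as 1 to 2 µg/mL Sandoz 58-035, during knockdown, comparing it with DGAT1 plus DGAT2 inhibition. Selective sensitivity to ACAT inhibition would support this explanation.
2. Try lipoprotein-deficient serum for 48 hours. Loss of the phenotype implicates lipoprotein-derived cholesterol, while persistence suggests synthesis or slow turnover.
3. Measure efflux to apoA-I and HDL, alongside ABCA1, LDLR and HMGCR expression.
4. If free cholesterol dominates, use filipin and LAMP1 to look for lysosomal retention.

Confirm with siRNA-resistant rescue, ideally including a transport-dead mutant.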